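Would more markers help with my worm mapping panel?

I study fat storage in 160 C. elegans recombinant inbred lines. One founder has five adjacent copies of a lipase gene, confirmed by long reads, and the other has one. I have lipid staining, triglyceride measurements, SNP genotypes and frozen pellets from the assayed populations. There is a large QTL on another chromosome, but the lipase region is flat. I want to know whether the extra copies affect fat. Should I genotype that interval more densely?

Spend the money on counting lipase copies. More SNPs would refine which founder supplied the interval, but tandem repeats can be gained or lost without any change in those SNPs. Lines you have grouped as having five copies may have far fewer, which would dilute the contrast. There is too little evidence to predict this for your array, so check as follows.

1. Run quantitative PCR on every assayed pellet against a single-copy reference, calibrating to the one-copy founder. If you sequence instead, divide mean deduplicated depth in the repeat unit by depth in unique flanking DNA.

2. Graph the counts by founder haplotype and compute f = (difference between haplotype means)/(5 − 1). Under a linear effect, the panel size you need scales as 1/f². Should the groups average three copies and one, you would need around four times as many lines. Each pellet gives only an average, so also look for differing array lengths among sublines and among founder reads that span the whole array.

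3. Cross-tabulate counts with the allele at your large QTL, and phenotype every available combination. You can say little about nearly empty cells.

4. Fit fat = a + b × copies + c × genotype + d × copies × genotype, coding the QTL allele as 0 or 1. The dosage slopes are b and b + d, and each needs a confidence interval. Keep staining and triglycerides separate, since they may respond in different backgrounds. Also try copies as a factor, in case the response levels off.

5. Rerun the model using only lines with the five-copy founder's flanks. A slope among these points to dosage, because they share the linked variants.

6. Verify with otherwise identical sublines that differ in count, measuring copies again during the experiment. Use the responsive background and include a one-copy subline, since three and five copies might both lie on a plateau.

Steps 1 and 4 matter most. Dismiss dosage only if the results exclude an effect large enough to care about.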